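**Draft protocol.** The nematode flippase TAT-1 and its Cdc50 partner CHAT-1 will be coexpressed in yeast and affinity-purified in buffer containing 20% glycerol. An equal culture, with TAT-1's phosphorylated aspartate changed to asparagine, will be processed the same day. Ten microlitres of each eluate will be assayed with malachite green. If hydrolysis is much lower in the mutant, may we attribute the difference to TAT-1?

**Comments.** The argument hangs on a lone variant whose other properties go unmeasured. Parts of proteins often do double duty, so the observed defect can exceed what the targeted function explains. Enzymologists meet this when trimming a polymerase loop also removes a residue that holds DNA, making a dispensable stretch look crucial.

Your substitution might remove protein as well as catalysis. Associated contaminants would then decline too, inflating the activity you ascribe to TAT-1.

This is a suspicion drawn from yeast Drs2p–Cdc50p, where D560N drastically lowers expression of both subunits by an unconfirmed mechanism. There, the dephosphorylation mutant E342Q purifies in wild-type amounts and is the preferable control. Before making the attribution:

1. Locate that glutamate in TAT-1 by alignment and change it to glutamine.
2. Blot both subunits in pilot eluates representing equal culture volumes.
3. Assay each preparation with and without its activating lipid.
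4. Claim only the stimulated activity, and only if it vanishes in a mutant with normal subunit levels and comparable background.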